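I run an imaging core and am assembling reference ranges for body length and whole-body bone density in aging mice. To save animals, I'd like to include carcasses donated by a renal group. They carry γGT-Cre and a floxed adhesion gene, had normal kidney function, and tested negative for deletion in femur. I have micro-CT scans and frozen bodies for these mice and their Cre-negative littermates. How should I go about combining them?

Keep the genotypes apart until you have checked the backbone. Although γGT-Cre is used as a kidney driver, it can delete in spine without any signal in femur. Normal renal function offers no reassurance about that, and abnormal vertebrae could bias both of your ranges.

Open every scan, including those of the littermates, and score vertebral wedging, fusion, and tail curvature without knowing the genotype. Distinguish misshapen bones from bends caused by freezing, and ask whether tail abnormalities were noted at birth. Then compare frequencies between groups.

From several Cre-positive carcasses, including any abnormal ones, collect lumbosacral spine, femur, and kidney with clean instruments for each. Run the donors' deletion PCR, adding muscle to detect germline deletion.

If spine is positive or malformations cluster in mutants, build the length and whole-body ranges from Cre-negative mice, and list limb values separately by genotype. Avoid describing any difference to the donors as a kidney effect.

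Support for this precaution is limited to one floxed gene. Your scans and PCR will show whether it applies here.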